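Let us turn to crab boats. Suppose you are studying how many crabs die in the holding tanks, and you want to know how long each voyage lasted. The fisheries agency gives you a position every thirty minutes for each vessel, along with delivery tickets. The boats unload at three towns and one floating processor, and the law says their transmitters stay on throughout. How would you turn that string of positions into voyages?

Most of you would draw shapes around the delivery points and cut there. That needs a position inside the shape, and transmitters fall silent whatever the law says. Be prepared for an eighth or so of voyages to lack one at an end. Miss a whole delivery and two voyages become one. Flag it, and you still have no duration.

So reason about the silence. Imagine a boat vanishing twelve miles out, heading in, and reappearing ten hours later, fifteen miles out, heading away. At nine knots, those twenty-seven nautical miles take three hours. Seven hours are spare, which is ample for unloading. Look for a ticket matching the vessel, date and grounds, and reject any port it couldn't have reached.

Now time the call. Arrival is eighty minutes after the last position, and departure is a hundred minutes before the next. Cutting at the midpoint would hand those seven hours to the voyages.

Each delivery point, including the processor, needs its own distance, speed and gap thresholds. Tune them on known voyages, and check durations against observers, allowing about an hour.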